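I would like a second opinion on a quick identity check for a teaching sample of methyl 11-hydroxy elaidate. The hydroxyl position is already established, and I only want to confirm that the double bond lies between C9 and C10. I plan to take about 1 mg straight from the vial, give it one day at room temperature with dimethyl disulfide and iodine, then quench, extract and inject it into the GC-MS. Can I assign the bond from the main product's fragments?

A bis(methylthio) adduct carries its sulfur atoms on the two carbons of the original double bond, and it cleaves between them in the mass spectrometer. Your compound gives mainly that adduct under the conditions you describe, so the usual reading applies.

Trouble arises with some trans allylic acetates, which react slowly and after four days give mostly a pair of mono(methylthio) thioethers. It also arises when an allylic alcohol's adduct is hydrolysed in acetonitrile/HCl, which destroys it and leaves largely thioethers. Those narrow the position only to three carbons, and a hydrogenated portion is then used to place the oxygen and deduce the bond. Your alcohol stays free, and your plan has no hydrolysis, so neither case applies.

1. Put the sample in a small vial and evaporate any solvent under nitrogen.
2. Working in the hood, add 0.1 mL dimethyl disulfide and 0.025 mL of a 60 mg/mL solution of iodine in ether.
3. Cap the vial and keep it at room temperature for one day.
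4. Discharge the iodine colour with 5% aqueous sodium thiosulfate.
5. Extract into hexane, dry the organic layer, adjust its concentration and run GC-MS.
6. Identify the main product. The starting ester has a mass of 312, so its bis adduct has a mass of 406, although the molecular ion may be weak.
7. Look for cleavage between C9 and C10. The ester end is calculated at m/z 217 and can lose methanol to give 185. The hydroxyl-bearing end is calculated at 189 and may lose water.

Expect smaller thioether peaks amounting to roughly a quarter of the mixture. They form during the reaction and do not imply that your vial contains extra isomers. Go ahead with the single portion as planned, and assign the double bond directly from the bis adduct.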